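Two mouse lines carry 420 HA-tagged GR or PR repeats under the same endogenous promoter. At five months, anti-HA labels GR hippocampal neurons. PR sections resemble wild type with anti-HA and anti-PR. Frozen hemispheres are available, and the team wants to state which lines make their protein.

**1. What would a quick verdict get wrong?**

It would call the PR line nonexpressing. Long, endogenously driven polyPR can be present without staining, even when matched polyGR stains.

**2. Why doesn't the second antibody confirm absence?**

Both stains require sufficient accessible epitope in fixed tissue and can fail together.

**3. What establishes expression?**

Quantify transcripts by RT-PCR of shared sequence outside the repeat. Then extract frozen brain in RIPA with 2% SDS for a PR sandwich immunoassay. Signal above wild-type and GR controls demonstrates expression, while leaving localization open.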